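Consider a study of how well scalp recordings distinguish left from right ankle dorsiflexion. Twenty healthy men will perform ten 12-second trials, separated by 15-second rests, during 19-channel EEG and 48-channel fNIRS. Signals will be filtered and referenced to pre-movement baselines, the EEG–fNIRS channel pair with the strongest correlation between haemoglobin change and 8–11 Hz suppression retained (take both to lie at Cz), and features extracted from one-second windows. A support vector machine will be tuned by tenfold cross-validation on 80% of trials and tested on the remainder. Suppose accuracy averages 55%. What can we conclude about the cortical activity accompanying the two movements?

An accuracy of 55% is close to the 50% expected by guessing, but consider what the classifier received. The two foot motor areas face each other across the midline, beneath Cz, so a sensor there responds similarly to either ankle. Selecting the strongest EEG–fNIRS correlation favours this shared activation and discards the comparisons between hemispheres most likely to reveal side. Quite different cortical patterns could therefore give this score. The analysis should be repeated with channels on both sides, selected within the training trials, although good separation is not guaranteed. We can conclude only that these Cz features distinguish the movements poorly, which leaves open how much their cortical activity differs.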